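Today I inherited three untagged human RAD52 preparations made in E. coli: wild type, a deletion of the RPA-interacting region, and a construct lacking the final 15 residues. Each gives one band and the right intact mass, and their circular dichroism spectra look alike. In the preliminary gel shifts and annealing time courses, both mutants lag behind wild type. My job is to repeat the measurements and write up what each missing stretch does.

A quick write-up would credit both stretches with DNA binding, when I might only be measuring different mixtures. RAD52 can form open rings of up to ten subunits and closed rings of eleven, and none of my checks distinguishes them. Closed rings can bind ssDNA something like tenfold more weakly, anneal less well and get no help from RPA. Both deletions can enrich them. The evidence covers few deletions and varies by lab, with some preparations wholly closed, so I must establish what I have.

First, I will run each protein on Resource S in 25 mM HEPES pH 7.0 with reductant, from 0.2 to 0.6 M NaCl. Open rings should come off first. Because deletions change charge, I will confirm the peaks with electron microscopy class averages. Neither gel filtration nor mass photometry would settle this.

If both forms are present, I will fit two Gaussians and report the open fraction, f = A₁σ₁/(A₁σ₁ + A₂σ₂), using heights A and widths σ. For independent forms and trace DNA, 1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed), so redistribution could cost severalfold in affinity.

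To collect the forms, I will pause the gradient at the first peak, around 0.28 M for wild type, for five column volumes before continuing. I will gel-filter each pool separately and rerun stored aliquots to check stability.

The decisive comparison is open against open at equal ring concentrations. I will count ten subunits per open ring and eleven per closed ring, treating these concentrations as nominal because dilute rings can dissociate.

For annealing, I need magnesium and strands near 70 nucleotides, since 40-mers would hide RPA stimulation. I will start with about 0.3 nM strands, with and without 0.3 nM RPA, and titrate from below one ring per strand because excess RAD52 inhibits.

If a defect disappears, that stretch probably controls opening. If it survives, I will test binding directly. I will not claim a cellular function from a shifted ratio, since closed rings might come from overexpression.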